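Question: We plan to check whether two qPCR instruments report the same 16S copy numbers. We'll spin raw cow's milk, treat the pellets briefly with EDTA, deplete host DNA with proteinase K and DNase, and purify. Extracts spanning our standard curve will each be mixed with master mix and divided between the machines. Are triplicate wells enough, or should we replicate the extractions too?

Best answer: Your preparation packs the sample down before treating it, and that can leave interfering material which earlier treatment would have kept dispersed. With milk, the result is a casein clot that probably hampers proteinase K. Expect Ct values about 1.6–2 cycles above those obtained by adding EDTA before the spin.

To mislead you, though, that penalty would have to differ between the things compared or push samples out of range. You are choosing extracts within range and giving both machines the same reaction mixture. Any lost DNA or carried-over inhibitor is shared.

Early EDTA matters for measuring the milk's bacterial load, but it won't decide whether these instruments agree. Keep your preparation, extract each milk once, run triplicates with standards on each machine, and analyse the paired differences in log copy number.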